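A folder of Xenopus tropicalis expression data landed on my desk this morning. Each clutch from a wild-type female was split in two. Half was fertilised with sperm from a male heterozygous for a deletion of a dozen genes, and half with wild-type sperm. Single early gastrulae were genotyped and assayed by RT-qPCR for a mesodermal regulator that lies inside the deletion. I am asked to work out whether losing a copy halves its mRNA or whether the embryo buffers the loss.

A deletion this wide makes me check the parents. Had the females been carriers, their eggs could have differed from control eggs and pushed up a zygotic transcript, passing for buffering. I would then want the cross done both ways. But these females were wild type, and each supplied eggs to both groups. Maternal genotype is identical across the comparison, so I will do the usual analysis.

I will convert the qPCR values to linear quantities, normalised to reference genes outside the deleted interval, and check that the embryos were collected at matching stages. Then I will divide the carriers' mean by the controls' mean to get R. The buffered fraction of the loss is 2R − 1.

For uncertainty, I will bootstrap embryos within each clutch and genotype, and plot the clutches separately to see that they agree. A ratio near 0.5 will mean that the mRNA simply halves, while one clearly above it will mean buffering. I do not need to request any more frogs.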